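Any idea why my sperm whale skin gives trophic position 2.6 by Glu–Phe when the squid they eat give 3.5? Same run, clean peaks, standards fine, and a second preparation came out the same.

This is most likely real physiology. Glu–Phe with the standard 7.6‰ step often badly underestimates cetacean trophic position, probably because protein-rich diets and urea excretion change nitrogen fractionation, and Phe itself can become enriched.

However, your whale's Glu–Phe gap is about 7‰ smaller than the squid's, which reduced Glu enrichment alone can't explain. Compare their Phe and lysine values. If only Phe is unusually high in the whale, try lysine as the source amino acid, with its own constants. If both differ, the whale may have fed elsewhere, so your squid may not represent its diet, though trophic enrichment could also contribute.

I wouldn't run it again. Report the Glu–Phe gap as a relative index and compare it with published sperm whale skin. For an absolute position, use a cetacean calibration checked against diet, which suggests about 4.5 if your squid are representative. One option is proline, which may be less sensitive to diet quality: TP = 1 + (Pro − Phe − 3.1)/4.5. Its reliability varies between labs and species, and sperm whales can still read low, so check it on animals of known diet first.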